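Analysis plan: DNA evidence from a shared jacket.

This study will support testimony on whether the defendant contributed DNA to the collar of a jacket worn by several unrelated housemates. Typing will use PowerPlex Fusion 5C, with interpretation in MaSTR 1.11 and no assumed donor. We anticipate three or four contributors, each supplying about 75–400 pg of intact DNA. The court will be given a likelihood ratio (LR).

Statistic: Testimony will rest on the Overall ("sub-sub-source") LR. The Simple LR is unsuitable despite its "sub-source" label, since overstating the count by one gives non-contributors values from some ten thousand to tens of billions. Overall keeps those people close to or beneath 1.

Contributor number: Understating the count by one drives Overall below 1 for most genuine minor or equal donors. We will therefore model both three and four, acknowledging that this safeguard's value in casework has yet to be demonstrated. The witness will present both Overall LRs and state any change in conclusion.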